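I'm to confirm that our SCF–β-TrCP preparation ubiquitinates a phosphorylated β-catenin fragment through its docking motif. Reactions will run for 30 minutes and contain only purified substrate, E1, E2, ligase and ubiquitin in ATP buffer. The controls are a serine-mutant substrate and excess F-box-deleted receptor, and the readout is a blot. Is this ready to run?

Both controls disable one site, so both would also exclude anything else that binds there. That is why this pair can't show that Vpu needs β-TrCP to counter tetherin in cells. Labs differ on that question, and I'd have to check it by double knockout and add-back.

But the ambiguity needs another partner that could be doing the work. I know every protein in my tube, and β-TrCP is the only substrate receptor. If both controls suppress the ubiquitin ladder, there is no rival motif binder to credit.

I'll run it as written, with wild-type, mutant and competitor reactions on one gel, and read loss of the ladder in both controls as motif-dependent ubiquitination by this ligase.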